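A cancer researcher would naturally assume that a bigger caliper reading means more tumor. In the mouse cheek, however, small tumors lie within muscle, which gets measured with them. Selecting animals by that reading can enrol mice with almost no tumor.

A pharmacologist might equally assume that drug missing from an enzyme incubation has been metabolised. Yet much can vanish without metabolism, to an extent that varies inexplicably between preparations. The mechanisms are unrelated, but both readings include something besides their target.

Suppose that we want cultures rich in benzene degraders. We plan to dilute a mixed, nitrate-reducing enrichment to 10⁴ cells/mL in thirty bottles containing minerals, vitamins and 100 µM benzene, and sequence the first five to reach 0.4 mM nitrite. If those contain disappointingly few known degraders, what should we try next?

Selecting on a composite signal can reward the wrong ingredient. Nitrite is the caliper reading here, and respiration by non-degraders is the muscle, or the unexplained drug loss. We might write off a sound enrichment after sampling it too soon.

Such diluted cultures can grow vigorously and produce roughly 0.5 mM nitrite before benzene declines, apparently because other members use additives such as vitamins first. Degradation arrives as nitrite slows, though no universal threshold is known. We should therefore keep the remaining bottles, follow benzene by gas chromatography against uninoculated controls, and sequence those that have lost most of it, allowing several weeks for stragglers.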